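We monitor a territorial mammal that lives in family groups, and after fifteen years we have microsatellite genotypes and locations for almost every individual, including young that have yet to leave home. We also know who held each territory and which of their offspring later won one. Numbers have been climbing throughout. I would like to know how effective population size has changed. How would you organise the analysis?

Your key choice is how far apart close kin can be and still be thinned. Theory suggests that wider removal raises sibship-based effective size (Ne), but in a near-census, going well beyond one territory can reduce it by a third or more.

1. Split the samples into one-generation periods.
2. Simulate known relationships from your allele frequencies to set a first-degree threshold, such as 0.45.
3. Drop one animal from each such pair only within about one home range.
4. Run full-likelihood COLONY with your species' mating system, keeping sample size of the same order as Ne.
5. Repeat with shorter and longer distances. The decline is thinly documented and unexplained, so include random subsamples of matching size.
6. Calculate demographic Ne = (kN − 1)/(k − 1 + V/k). Given your growth, take N as territorial adults in each period's final years. Use completed lives for k and V, the mean and variance of lifetime offspring establishing territories.

Choose the one distance that tracks this benchmark across periods, and never read a difference between cutoffs as a trend.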